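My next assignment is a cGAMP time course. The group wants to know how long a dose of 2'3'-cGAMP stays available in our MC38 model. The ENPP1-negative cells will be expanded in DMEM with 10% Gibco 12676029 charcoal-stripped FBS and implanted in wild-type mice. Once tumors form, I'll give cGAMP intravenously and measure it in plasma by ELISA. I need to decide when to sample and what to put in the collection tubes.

My instinct is to protect these samples from hydrolysis. When would that be a mistake? In a dish of ENPP1-negative MC38 cells with this stripped serum, 100 ng/mL cGAMP lasts overnight. Planning for loss there leads to underdiluted samples, and adding a protective inhibitor across a culture experiment can silence the enzyme being studied.

My samples, though, will be mouse blood. Hydrolysis in the circulation is rapid, and the animals have their own ENPP1 regardless of what the tumor expresses or which medium it was grown in. The usual precautions apply.

1. I'll take a predose sample and put the earliest draws within minutes of dosing, keeping within our approved blood volumes. A next-morning sample alone would miss the decline.
2. I'll load the anticoagulant tubes beforehand with enough ENPP1 inhibitor to remain saturating once the blood is added. This is a workable precaution, and it can't interfere with clearance in the animal, since it only meets the blood after withdrawal.
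3. I'll collect straight into those tubes and mix immediately. This matters most, because anything hydrolyzed on the bench would look like clearance in the mouse.
4. I'll record the actual draw times, chill the tubes, separate plasma promptly and freeze it, handling every sample alike.
5. I'll spike a known amount of cGAMP into inhibitor-treated blank plasma to check that the ELISA reads it properly in that mixture.
6. I'll assay several dilutions, including the least dilute that the kit permits for late samples. Anything under the usable range will be reported as below quantification.

Then I'll multiply the in-range readings by their dilution factors and plot concentration against time. I'm going ahead with early sampling and inhibitor in every collection tube.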